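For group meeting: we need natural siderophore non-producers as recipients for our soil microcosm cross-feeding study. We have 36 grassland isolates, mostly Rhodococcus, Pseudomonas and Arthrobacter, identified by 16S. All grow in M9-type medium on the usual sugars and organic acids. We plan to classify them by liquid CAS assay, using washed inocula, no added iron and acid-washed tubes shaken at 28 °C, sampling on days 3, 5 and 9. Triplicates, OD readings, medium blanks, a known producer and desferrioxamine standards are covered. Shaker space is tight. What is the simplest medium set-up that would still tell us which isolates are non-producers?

We are selecting on a negative result, so our costliest mistake would be a producer that stays quiet in the tube and switches on in soil. One medium in triplicate already takes 108 tubes, which makes it worth asking what could really cause a wrong call.

Iron carryover could repress production, but washed inocula, acid-washed tubes and the known producer cover that reasonably well. Slow Rhodococcus or Arthrobacter cultures should have caught up by day 9, and our OD readings will stop us from mistaking failed growth for non-production. Neither issue calls for another condition.

The recipe matters more. Full-strength M9 contains roughly 70 mM phosphate, which can pull iron from the CAS dye. Blanks would reveal that background without restoring the range we need to see weak producers. Lowering phosphate and buffering with PIPES costs no shaker space. Citrate also chelates iron, so it is out as a carbon source.

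What remains is whether one substrate can speak for all three genera. Growth on a substrate doesn't guarantee siderophore secretion on it, because carbon source changes iron demand, precursor supply and pH. Succinate usually suits production in Pseudomonas, whereas some of our actinobacteria may do better on a sugar, and our single known producer cannot vouch for them. Mixing substrates wouldn't settle it, since cells may use their preferred one and behave accordingly. However, one clear positive is enough to eliminate an isolate, so only the negatives need a second chance.

We will screen all 36 in one low-phosphate, PIPES-buffered M9 base with succinate, then rerun only the negative, borderline or poorly growing isolates in the same base with glucose. We will accept as recipients those that grow and stay at blank level on both substrates at all three sampling times. That adds nine days without increasing peak shaker use. Some risk of production specific to soil remains, but we can be fairly confident in these isolates as working non-producers.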